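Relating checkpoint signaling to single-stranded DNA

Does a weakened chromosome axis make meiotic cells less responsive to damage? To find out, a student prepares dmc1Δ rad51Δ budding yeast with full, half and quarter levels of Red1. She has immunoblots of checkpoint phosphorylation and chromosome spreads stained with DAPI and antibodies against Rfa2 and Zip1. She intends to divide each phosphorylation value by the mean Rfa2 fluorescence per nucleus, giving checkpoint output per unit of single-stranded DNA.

The denominator needs attention first. Spreads can contain large RPA clumps in DAPI-poor regions, and these become commoner as Red1 declines. They also form in rad50S cells, whose breaks go unresected. Counting them as single-stranded DNA could make a normally responsive checkpoint look weak.

Stain a rad50S counterpart of each Red1 genotype alongside the samples. Use Zip1-positive nuclei collected before spindles separate, because quarter-Red1 cells fail to arrest. Mask the chromatin without filling holes, define clumps by large area and low DAPI in the rad50S images, and apply those cutoffs blind. Report clump frequency in at least 100 nuclei per strain. Keeping every eligible nucleus, measure chromatin outside clumps:

Corrected signal = summed intensity − (retained area × background per pixel).

This masking has not been validated as a resection assay. Trust it only if rad50S approaches baseline and strain differences withstand modest cutoff changes.

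Before calculating checkpoint output, assess tract length on a hotspot Southern blot and measure break levels separately. Low Red1 gives somewhat fewer breaks but longer tracts, and both affect the denominator.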